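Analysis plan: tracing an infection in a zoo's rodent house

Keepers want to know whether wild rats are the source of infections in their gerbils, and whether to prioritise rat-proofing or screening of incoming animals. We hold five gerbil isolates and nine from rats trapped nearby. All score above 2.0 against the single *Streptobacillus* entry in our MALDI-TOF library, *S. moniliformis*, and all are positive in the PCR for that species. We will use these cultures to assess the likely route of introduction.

The natural first move is to tabulate species by host and blame the rats because the names agree. That agreement could be false. An unrepresented sister species can pass both tests, even where distant relatives fail, making separate bacterial populations look like one.

1. Relabel every isolate "*Streptobacillus* sp." before comparing hosts. Do not infer species from the animal, since lineages can occupy several hosts.

2. Sequence nearly all of 16S, including the first 300 bases. Build a bootstrapped maximum-likelihood tree from concatenated *groEL*, *recA* and *gyrB*, with type strains and confirmed isolates.

3. Name only isolates within a species cluster. Resolve the others by reciprocal average nucleotide identity, applying the 95–96% boundary.

4. Compare hosts afterwards. Different species would argue against the sampled rats as the source. A shared species would justify strain-level genome comparison before advising the keepers, but would not prove transmission.

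Such misidentification is sparsely documented, and findings are inconsistent between laboratories. Check whether it occurs here by comparing the sequence assignments with the original calls and a spectral dendrogram.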